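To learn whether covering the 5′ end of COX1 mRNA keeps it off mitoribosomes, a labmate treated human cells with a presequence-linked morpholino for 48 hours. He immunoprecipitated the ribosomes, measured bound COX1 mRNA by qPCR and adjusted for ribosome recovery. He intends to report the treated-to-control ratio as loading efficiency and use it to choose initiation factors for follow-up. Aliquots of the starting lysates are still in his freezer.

That ratio mixes ribosome loading with the amount of message available. Although it does not cleave RNA, a COX1-blocking morpholino can sharply shrink the transcript pool well before 48 hours, which would exaggerate his loading defect.

He should thaw the lysates, measure COX1 mRNA in them and make this correction:

Relative loading = fold change in bound mRNA ÷ fold change in input mRNA.

A value near one means depletion could account for the reduced recovery. A value well below one supports a loading defect. Before pursuing initiation factors, he should repeat the pulldown a few hours after treatment and confirm silencing by labeling nascent proteins under emetine. He should also include an internal-site morpholino, which is expected to reduce neither synthesis nor RNA.

No borrowed correction will do. Isolated mitochondria keep their mRNA during silencing, and other transcripts need not follow COX1. Even the proposed cause, impaired translation, is an unreliable guide, as ribosome inhibitors reduce, elevate or preserve COX1 mRNA in different labs without a known explanation. He needs his own input measurement for every target and condition.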